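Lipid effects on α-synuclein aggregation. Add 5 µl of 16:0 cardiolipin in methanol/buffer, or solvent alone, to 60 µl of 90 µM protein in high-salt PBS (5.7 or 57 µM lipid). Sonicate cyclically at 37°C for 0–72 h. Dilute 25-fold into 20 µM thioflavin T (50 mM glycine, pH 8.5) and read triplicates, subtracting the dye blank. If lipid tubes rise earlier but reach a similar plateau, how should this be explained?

Thioflavin T brightens when its internal rotation is restricted, which fibrils do well and lipid assemblies can do weakly. Our dye blank wouldn't remove a lipid contribution, so let's size it up. After the 25-fold dilution, we have about 0.23 or 2.3 µM cardiolipin and at most 0.3% methanol. Neither saturated cardiolipin nor methanol fluoresces appreciably at these wavelengths, and the solvent is matched in the controls.

To explain an earlier rise, that little lipid would have to produce a sizeable fraction of the fibril signal, and do so only after a delay. Direct dye enhancement should instead be present at time zero and persist as an offset. Our zero-hour tubes test for that, and a sonicated lipid-only tube would cover any slow change in dispersion. A delayed rise to a similar plateau fits this artefact poorly.

Could the plateaus match just because we run out of dye? We have about 3.3 µM protein against 20 µM thioflavin T, so the dye is in ample excess. Running out of convertible monomer is much more likely.

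We should therefore explain the result as cardiolipin accelerating α-synuclein aggregation. Most plausibly, the anionic lipid binds the protein's positively charged N-terminal region and concentrates it at a surface, helping nuclei form sooner, after which sonication multiplies the seeds. All tubes start with the same protein supply, so they finish with roughly similar amounts of amyloid. The shorter lag supports easier nucleation, although these curves alone don't separate that from faster growth or fragmentation.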